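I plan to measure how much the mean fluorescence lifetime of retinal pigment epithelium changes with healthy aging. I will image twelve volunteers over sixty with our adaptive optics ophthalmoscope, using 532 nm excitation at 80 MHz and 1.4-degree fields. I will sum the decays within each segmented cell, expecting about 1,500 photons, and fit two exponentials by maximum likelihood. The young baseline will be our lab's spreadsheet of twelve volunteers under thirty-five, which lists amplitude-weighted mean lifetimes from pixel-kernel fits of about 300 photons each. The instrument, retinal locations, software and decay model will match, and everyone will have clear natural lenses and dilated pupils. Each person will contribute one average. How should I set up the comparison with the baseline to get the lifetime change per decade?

Can I simply subtract the group means and divide by the age gap? Only if both analyses would return the same lifetime for the same tissue. The instrument, locations, software and model match, and one average per person avoids treating cells as independent.

Could the older lens create a difference? Lens fluorescence increases with age, but clear lenses, 532 nm excitation and confocal adaptive optics detection should keep its contribution small.

What remains unmatched? The young decays contain about 300 photons and the older ones about 1,500. Two-exponential fits are poorly constrained at 300 photons, and even maximum likelihood can be biased at low counts. The amplitude-weighted mean is particularly sensitive to the short component and its amplitude. Pooling a whole cell also weights the tissue differently from averaging kernel fits.

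Won't averaging many fits remove that? It reduces scatter but leaves bias. Because the analysis changes exactly where the age group does, any offset would look like aging. I cannot tell its size or direction from these facts.

Could I refit the young data by cell? That would be attractive if the raw decays survive, but you describe only a spreadsheet, and lifetimes cannot be turned back into decays. The new recordings, however, can be processed either way at no extra imaging cost.

How would I set it up, then? I would make the primary comparison by fitting the older eyes with the baseline's pixel-kernel procedure at about 300 photons per fit, using the same thresholds, amplitude weighting and per-person averaging. If the same kernel collects more photons in older eyes, randomly thin them to match. Keep the cell fits as a separate description of the older group.

Then divide the older-minus-younger difference in mean lifetime by the difference in mean age in decades, scaling the Welch confidence interval from the twelve people per group in the same way. This is an average cross-sectional change, since two separated groups cannot establish linearity. I expect the cell and kernel results to differ somewhat, and although I am unsure whether that gap would rival the age effect, I am confident that the matched comparison is the one to report.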